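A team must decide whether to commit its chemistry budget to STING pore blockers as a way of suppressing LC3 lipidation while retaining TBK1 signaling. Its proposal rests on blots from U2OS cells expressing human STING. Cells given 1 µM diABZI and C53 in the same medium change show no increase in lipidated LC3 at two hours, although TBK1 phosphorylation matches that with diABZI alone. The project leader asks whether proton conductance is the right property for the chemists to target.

**Question 1. Do the blots justify the investment?**

They do not yet justify it. When C53 and an agonist arrive together, STING can become confined to pre-Golgi puncta that remain able to activate TBK1. Most lipidation takes place on post-Golgi vesicles, so misplaced STING would give the same blots whether or not proton flow mattered. The chemists could end up optimizing the wrong property. Evidence for this confinement comes from few cell lines and varies across laboratories, so the team should image its own cultures.

**Question 2. What experiment should precede the decision?**

The team should apply C53 after Golgi arrival but before lipidation develops.

1. Treat cells, ideally a low-expressing clone, with diABZI alone. Fix them at 0, 30, 60, 90 and 120 minutes.
2. Stain STING, LC3 and either GM130 or Golgin97. TGN46 is unsuitable because activation displaces it from the Golgi.
3. Calculate Golgi-overlapping STING intensity ÷ total STING intensity for each cell. Select the peak that precedes LC3 puncta, probably near 60 minutes.
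4. Stimulate fresh cultures, add C53 at that time, and leave it on. Run agonist-only, C53-only and simultaneous-addition controls. Avoid pretreatment, since C53 itself produces STING puncta.
5. Lyse about two hours after diABZI, and blot for LC3 and phospho-TBK1.
6. Establish on parallel coverslips that STING both reaches and exits the Golgi. Confocal imaging is needed because the departing vesicles gather beside the stacks.
7. Confirm that C53 suppresses the lyso-pHluorin puncta normally seen at roughly 60–120 minutes.

**Question 3. How should the outcome guide spending?**

Near-complete loss of lipidation and reporter puncta, with transport and TBK1 phosphorylation intact, supports targeting conductance, although C53 could have other actions. Persistent lipidation despite timely, verified channel block weakens the proposal. Before abandoning it, the team should rule out late dosing, because lipidation saturates by two hours and C53 does not then reverse it.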